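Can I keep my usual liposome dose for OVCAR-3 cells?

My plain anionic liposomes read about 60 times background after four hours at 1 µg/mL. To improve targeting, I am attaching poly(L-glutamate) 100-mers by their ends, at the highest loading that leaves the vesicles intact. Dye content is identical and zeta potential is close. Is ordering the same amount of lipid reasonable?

Budget about ten times more, plus a pilot. Dense end-grafting can turn poly(L-glutamate) into a shield, cutting association roughly tenfold despite similar charge, so expect around seven times background. Adsorbing it over poly(L-arginine) instead can increase association roughly tenfold.

These estimates rest on one ovarian line, and other grafts can help, as anchored hyaluronan can in CD44-rich liver cancer cells. Check yours at 1, 3, 10 and 20 µg/mL against plain liposomes at 1 µg/mL, comparing background-subtracted signal per dose. If it levels off too low, use plain or layered particles.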